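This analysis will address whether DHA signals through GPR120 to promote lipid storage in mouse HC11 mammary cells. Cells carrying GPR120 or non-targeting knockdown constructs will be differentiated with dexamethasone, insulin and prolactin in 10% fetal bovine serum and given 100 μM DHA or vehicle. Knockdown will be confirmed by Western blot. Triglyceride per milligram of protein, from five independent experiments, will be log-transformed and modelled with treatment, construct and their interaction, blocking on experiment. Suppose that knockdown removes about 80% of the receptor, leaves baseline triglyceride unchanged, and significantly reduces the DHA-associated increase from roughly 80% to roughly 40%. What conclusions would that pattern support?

DHA is a substrate for triglyceride as well as a receptor ligand, and 100 μM is ample to increase storage by supply alone. That could explain much of a simple difference between DHA and vehicle. However, both constructs receive the same supply, so it would not by itself explain why knockdown shrinks the response.

The accompanying materials also have effects of their own. Serum albumin binds DHA and lowers its free concentration, serum contributes lipids, and any solvent or carrier can alter metabolism. These are shared between constructs, and a matched vehicle accounts for the solvent or carrier. To create the interaction, they would have to act quite differently in knockdown cells, which nothing here suggests.

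The construct itself could impair hormone-driven differentiation or general lipid storage. Unchanged baseline triglyceride argues against a defect large enough to halve the response, and a uniform proportional loss of storage would not produce an interaction on the log scale. A second targeting sequence or rescue would address the remaining possibility of an off-target effect.

The pattern would therefore support the conclusion that GPR120 contributes to DHA-induced triglyceride accumulation in differentiated HC11 cells, with knockdown lowering the response from about 1.8-fold to 1.4-fold. It would not show that exactly half of the effect is receptor-mediated, because the remainder could reflect the surviving 20% of receptor, direct incorporation of DHA or another pathway. Nor would it show that the effect is unique to DHA, since other long-chain fatty acids also activate GPR120.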